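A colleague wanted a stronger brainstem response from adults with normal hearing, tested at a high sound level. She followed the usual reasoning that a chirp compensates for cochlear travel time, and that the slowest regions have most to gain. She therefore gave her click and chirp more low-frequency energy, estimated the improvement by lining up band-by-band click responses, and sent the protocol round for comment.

Her estimate omits a cost. Loud chirps also shrink basal responses, probably by separating low- and high-frequency excitation of the same place. Extra bass enlarges that loss without increasing percentage apical gain, so she should expect less benefit from pink than white spectra, even for wave V. Since the evidence is limited, she should record matched clicks and chirps under successive highpass maskers, subtract to obtain bands, and align each pair. Computing 100 × (chirp − click)/click from each band's integrated absolute amplitude will expose any basal losses as negative values.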